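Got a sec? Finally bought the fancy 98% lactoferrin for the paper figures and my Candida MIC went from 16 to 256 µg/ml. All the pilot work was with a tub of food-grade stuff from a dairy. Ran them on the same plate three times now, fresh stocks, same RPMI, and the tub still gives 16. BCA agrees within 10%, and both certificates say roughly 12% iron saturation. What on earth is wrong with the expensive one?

Probably nothing. Intact lactoferrin can be this much weaker than dairy powder at the same iron saturation. My bet is that the tub contains lactoferrin fragments, since lactoferricin-type peptides can be far more potent against Candida than the intact protein. Next come other basic milk proteins that co-purify with it. Neither BCA nor iron saturation would reveal these.

Run both powders on a reducing Tricine gel at 2 and 100 µg per lane, since overloading reveals minor fragments. Then spin the tub stock through a rinsed 10 kDa filter and assay filtrate, washed retentate and the two recombined, all at equivalent starting volumes. An active filtrate points to peptides or a small additive, so ask the dairy what goes in. More likely the retentate will be active, leaving larger fragments, other proteins or peptides stuck to lactoferrin, which I'd separate by size exclusion in about 0.5 M salt, exchanging into assay buffer with a peptide-retaining membrane.

Less likely, the expensive one was damaged in processing. If it dissolves clear and its absorbance at 465 nm rises properly with iron and bicarbonate, I'd drop that idea. You can also digest some with pepsin (3% by weight, pH 3, 37 °C, four hours), heat-inactivate, neutralise and test beside an enzyme blank. A big MIC drop would support fragments.

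For the paper, report both preparations, ideally untreated, iron-stripped and iron-loaded, to separate source from iron. Expect the gap to survive stripping. Loading may inactivate both, but that wouldn't exclude fragments, which may need low iron to work. Hold off attributing 16 µg/ml to intact lactoferrin. Freeze aliquots of that tub now, as the next may differ.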